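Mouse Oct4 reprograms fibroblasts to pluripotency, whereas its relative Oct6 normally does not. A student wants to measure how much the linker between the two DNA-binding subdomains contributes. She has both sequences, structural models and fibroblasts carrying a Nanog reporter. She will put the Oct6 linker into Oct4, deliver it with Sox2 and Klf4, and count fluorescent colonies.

Colony counts reflect everything transferred. Let the basic cluster opening the homeodomain contain r residues in Oct4. Oct6 has r + 1. Counting back r positions from their shared downstream end leaves one Oct6 arginine in the "linker". The chimera therefore changes two elements, which can make a useful linker look indispensable.

To remove that surplus, match both cluster ends, placing a gap inside Oct4's. Cut before each parent's whole cluster and keep Oct4's, accepting the changed protein length. The evidence is limited, so compare versions with and without the arginine against wild type at matched expression.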